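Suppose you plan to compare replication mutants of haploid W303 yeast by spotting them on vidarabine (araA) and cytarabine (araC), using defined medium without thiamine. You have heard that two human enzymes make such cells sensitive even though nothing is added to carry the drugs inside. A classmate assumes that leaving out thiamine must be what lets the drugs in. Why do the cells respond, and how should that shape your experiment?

**1. What do the two enzymes supply that yeast lacks?**

They supply activation. Ordinary yeast has too little kinase activity to convert these drugs to their active forms. Its own uptake admits enough for human adenosine kinase (ADK) and deoxycytidine kinase (DCK) to work on, so the pair sensitises W303 on this medium. The transporter hENT1 is unnecessary, and whether it would add further sensitivity is unsettled.

**2. Is the classmate right about thiamine?**

That claim goes beyond what is known. Thiamine may compete with araA for entry, but leaving it out has not been shown to be essential. Keep the planned medium, since sensitisation is known to work on it.

**3. How should you set up the comparison?**

Integrate ADK and DCK. Spot threefold dilutions of untransformed cells, the two-kinase parent and its Pol δ proofreading mutant on DMSO and about 10–400 μM of each drug, and watch them for five days. Blot for both kinases, because uneven expression can imitate a replication defect. Then compare your mutants at a dose that inhibits the proofreading mutant while sparing the parent, plus one higher dose.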